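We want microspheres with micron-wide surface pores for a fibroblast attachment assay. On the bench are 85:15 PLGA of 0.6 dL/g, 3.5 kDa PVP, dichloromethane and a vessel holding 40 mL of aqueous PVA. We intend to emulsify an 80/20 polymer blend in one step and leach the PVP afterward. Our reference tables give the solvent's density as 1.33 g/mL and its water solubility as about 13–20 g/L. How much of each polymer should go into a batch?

The masses follow from the oil volume, which must be chosen first because it strongly affects pore size.

Dividing solubility by density gives about 10–15 mL of dichloromethane per liter. Our bath therefore saturates at 0.4–0.6 mL. If we stopped here, we might choose 0.3 mL to harden the droplets promptly, and we would be nearly threefold too low.

A pore seen by SEM is the space left by a PVP domain. Suppose that domains grow while the droplet is liquid, but that PVP also leaks into the bath throughout that time. Below saturation, solvent leaves quickly and domains stay tiny. Far above it, hardening is slow and little PVP remains. The largest pores would form slightly above saturation.

This untested model suggests a peak without locating it. For that we use a working rule: an 80/20 blend gives submicron pores at 1% oil to water, micron-scale pores at 2–2.5%, and small pores, if any, at 3% or more. Thus:

Oil volume = 0.02 × 40 mL = 0.8 mL.

Polymer mass = 0.8 mL × 200 mg/mL = 160 mg, comprising 128 mg PLGA and 32 mg PVP.

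We inject this solution into the bath, containing 0.5% w/v PVA, and mix for one minute at 10,000–13,000 rpm. We evaporate overnight at room temperature, lyophilize, leach the PVP and collect the 40–100 µm sieve fraction. FTIR checks the leaching, and SEM of several spheres gives pore size.

The rule has a narrow evidence base, so we compare 0.6, 0.8, 1.0 and 1.2 mL before adjusting anything else. New grades, concentrations, mixing or evaporation conditions require that check again.

For wider pores, we keep 0.8 mL and increase the PVP fraction. We can also etch for 0.5–3 minutes in 30/70 v/v 0.25 M sodium hydroxide and ethanol, then dilute fiftyfold with water. Etching cannot reliably correct a wrong oil volume.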